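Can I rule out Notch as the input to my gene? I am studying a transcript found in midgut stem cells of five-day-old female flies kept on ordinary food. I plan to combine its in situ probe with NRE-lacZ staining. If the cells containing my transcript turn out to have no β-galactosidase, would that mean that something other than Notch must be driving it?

No. Those stem cells do express Notch-dependent genes, weakly, and NRE-lacZ fails to show it. Use E(spl)mβ-lacZ with a Delta co-stain to find them. They will be dim compared with enteroblasts, so check cells away from bright neighbours against identically imaged reporter-free guts, and verify that Notch RNAi abolishes the dim label. This is qualitative evidence and need not reflect signalling at the moment of dissection. To judge your own gene, probe it with and without Notch knockdown, remembering that the resulting tumour cells differ from normal stem cells. Keep Notch as a candidate meanwhile.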